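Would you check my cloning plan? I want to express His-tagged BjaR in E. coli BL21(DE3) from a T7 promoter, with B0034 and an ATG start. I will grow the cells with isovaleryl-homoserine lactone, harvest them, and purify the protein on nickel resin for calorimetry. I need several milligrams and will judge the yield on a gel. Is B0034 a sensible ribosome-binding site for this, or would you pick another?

Keep B0034. Strong translation of bjaR is a problem in an E. coli sensor, where abundant BjaR turns on a reporter without inducer. There, a weaker site such as B0033 lowers the background and increases reporter output. But the output that increases is GFP, and it does so because the cells make less BjaR. You are harvesting BjaR itself and have no reporter to keep quiet, so that change would work against your yield.

1. Build the construct as planned and confirm the tag and reading frame by sequencing.
2. Grow a small culture with the lactone, induce with IPTG at mid-log phase, and sample before and after induction.
3. Run the soluble and insoluble fractions on a gel. If much of the protein is insoluble, try a lower induction temperature.
4. Purify the soluble fraction on nickel resin and use the recovery to calculate the culture volume you need.

Then scale up with the strong ribosome-binding site and ATG start in place.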